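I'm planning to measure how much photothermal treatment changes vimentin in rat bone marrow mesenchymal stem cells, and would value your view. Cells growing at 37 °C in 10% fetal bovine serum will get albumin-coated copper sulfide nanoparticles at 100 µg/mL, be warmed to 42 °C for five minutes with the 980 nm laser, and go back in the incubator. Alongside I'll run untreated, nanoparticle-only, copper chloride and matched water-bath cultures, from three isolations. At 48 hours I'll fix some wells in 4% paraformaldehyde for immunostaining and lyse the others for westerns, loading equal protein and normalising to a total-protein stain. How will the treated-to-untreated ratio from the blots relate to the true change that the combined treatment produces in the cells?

A western loaded with equal protein and normalised to a total-protein stain measures vimentin as a share of cellular protein. With the usual denaturing lysis and signals in the linear range, the ratio between lanes follows the change in that share, even if one well ends up with fewer cells.

I do wonder about the laser, since water absorbs at 980 nm and your comparison cultures aren't irradiated. Could it kill cells or change their growth enough to mislead you? It would have to remove so many that you were blotting a selected group of survivors. But five minutes at 42 °C is a mild heat dose, roughly equivalent to a minute or so at 43 °C, whereas substantial killing usually takes tens of minutes or longer there. These photons also carry too little energy to damage DNA directly. Equal loading takes care of modest differences in cell number, and if the light does shift vimentin, directly or through growth, that belongs in your answer, because irradiation is part of the combined treatment you're measuring.

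So I'd expect the treated-to-untreated ratio to be a fair estimate of the true change in vimentin per unit protein at 48 hours, within ordinary blot variability. Calculate it within each isolation and report the geometric mean and spread of the three. The nanoparticle, copper chloride and water-bath cultures will show how much each of those reproduces alone, and the staining will show whether the filaments also rearrange.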